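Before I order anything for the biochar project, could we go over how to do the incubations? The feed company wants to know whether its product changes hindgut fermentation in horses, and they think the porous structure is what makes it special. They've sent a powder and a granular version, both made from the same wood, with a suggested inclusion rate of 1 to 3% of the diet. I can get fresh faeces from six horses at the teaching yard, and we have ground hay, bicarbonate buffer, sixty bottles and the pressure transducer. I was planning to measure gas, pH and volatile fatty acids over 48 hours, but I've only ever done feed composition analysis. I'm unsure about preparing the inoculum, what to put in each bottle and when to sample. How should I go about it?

I'd do two runs of three horses, keeping each horse separate as your replicate. That allows twenty bottles per horse: two blanks without hay, plus duplicates of hay alone, each biochar at 1% and 3%, and a nonporous control such as washed graphite, sieved to match each biochar, at both rates with hay. Even inert particles can modestly raise fatty acid production, finer ones more so, possibly by giving microbes attachment sites. That doesn't hold everywhere and may not in horses at these low doses, so check graphite against hay alone, then each biochar against its matching graphite. Powder versus granules mainly tests particle size, and even graphite gives only suggestive evidence about porosity, so tell the company now.

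Carry faeces in a warmed flask and use them within an hour. Blend briefly with four parts warm buffer, pregassed with CO2 to about pH 6.8, then strain through cheesecloth under CO2. Each 120 to 160 mL bottle gets 0.5 g hay, 40 mL buffer, 10 mL inoculum and 5 or 15 mg of additive. Flush with CO2, seal and incubate at 38°C.

Read pressure and vent at 2, 4, 8, 12, 24, 36 and 48 hours, staying below about 50 kPa. Take fatty acid samples from the starting mixture and at 48 hours, measuring pH immediately on opening. Spin, add one part 25% metaphosphoric acid to five parts supernatant, and freeze. Subtract blanks and compare treatments within horse.

Biochar can adsorb acids and CO2 and raise pH, so also incubate it and the graphite in buffer with known acids and no inoculum. Order butyl stoppers, crimps, CO2, acid standards and both graphite sizes, and practise with one horse first.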